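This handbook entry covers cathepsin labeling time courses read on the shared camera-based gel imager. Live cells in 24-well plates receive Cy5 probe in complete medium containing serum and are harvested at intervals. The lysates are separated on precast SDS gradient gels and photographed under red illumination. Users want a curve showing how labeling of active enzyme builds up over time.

1. Include amide GB125 and inhibitor-pretreated controls beside GB123 at each time, because non-quenched probes label serum albumin without the warhead, and that signal survives SDS-PAGE.
2. Photograph the whole gel. Expect strong bands near 66 kDa with GB123 and GB125, but a weak one with quenched GB119. Evidence is limited, so verify this in your cells.
3. Set exposure on the 24–35 kDa region, since albumin may dominate automatic exposure.
4. Plot only inhibitor-sensitive bands absent with GB125, because lane totals add albumin to the curve.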